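Laboratory stocks pick up things that never reach the label, and we credit their effects to our experiments. Take WB800, a Bacillus strain used to make proteins. Old cloning vector DNA sits in its chromosome, so a PCR for your plasmid's backbone can be positive in cells that never took it up. A convincing signal can come from something already in residence.

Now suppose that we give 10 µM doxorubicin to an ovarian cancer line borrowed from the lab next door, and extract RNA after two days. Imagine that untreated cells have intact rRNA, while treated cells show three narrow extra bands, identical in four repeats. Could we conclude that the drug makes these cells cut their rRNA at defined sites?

We would be assuming, as with that Bacillus, that the stock holds only what we were told. Our bands correspond to the PCR product, and the possible resident is Mycoplasma. Four repeats would simply reproduce its influence. But notice a difference. An untransformed control should expose the vector remnant, whereas infected cells can have intact rRNA until the drug arrives.

You also need a fact that no analogy supplies. Clean cells given chemotherapy typically produce a broad smear, and infection can convert it into tidy bands, making the breakdown look more specific. So infer no mechanism until those very cultures have had a Mycoplasma PCR. If it's positive, cure and retest them, or get clean cells, and repeat. Investigate specific cleavage only if the bands survive.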